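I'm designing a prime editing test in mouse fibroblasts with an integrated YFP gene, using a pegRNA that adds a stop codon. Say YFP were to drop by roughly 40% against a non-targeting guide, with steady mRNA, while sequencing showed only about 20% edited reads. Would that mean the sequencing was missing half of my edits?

No, that wouldn't follow, because some protein might be lost without editing. With plasmid reporters in HEK293T cells, a targeted nickase lacking reverse transcriptase gives a little less protein than a non-targeted editor, despite similar mRNA. Whether your integrated mouse reporter does this needs checking. Give editor and nickase each your pegRNA and a matched non-targeting pegRNA. If the nickase yields less YFP only when targeted, targeting itself contributes. Keep correctly edited, indel-free reads over all mapped reads as your efficiency, and describe the 40% as protein reduction.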